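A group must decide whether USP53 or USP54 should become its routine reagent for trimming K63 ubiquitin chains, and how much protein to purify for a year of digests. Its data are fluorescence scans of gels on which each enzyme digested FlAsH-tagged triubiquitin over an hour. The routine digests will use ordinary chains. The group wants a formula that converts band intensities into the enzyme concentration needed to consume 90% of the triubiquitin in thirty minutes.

Begin with what produces a band. Each chain carries one dye, so the triubiquitin share of a lane's fluorescence estimates the uncut fraction, f. Well below substrate saturation,

df/dt = −(kcat/KM)[E]f,

which gives f = exp(−k_obs·t), with k_obs = (kcat/KM)[E].

This describes the enzyme under the assay's conditions, dye included. FlAsH impairs USP54, so the existing scans instead reflect

k_obs = a(kcat/KM)[E],

where a is the unknown fraction of activity retained. The data cannot separate a from kcat/KM. Raising [E] speeds the reaction without revealing a, which need not even be constant. Nor can it be assumed equal for both enzymes. These scans could therefore distort the choice of reagent and inflate the amount of USP54 ordered.

The calculation needs measurements for which a is close to one.

1. Measure unlabeled chains first, since they carry no dye penalty. Use 3 µM triubiquitin in PBS with 5 mM DTT at room temperature, starting near 300 nM USP54 or 3 µM USP53. Sample over 1–60 minutes and quantify by Coomassie.
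2. For a fluorescent readout, build chains whose proximal ubiquitin has a short, single-cysteine tail in place of its terminal glycine.
3. React them with 1.1 equivalents of TAMRA–maleimide in PBS with 1 mM TCEP for one hour at room temperature. Add 5 mM DTT, then clear the dye by dialysis and size exclusion.
4. Digest labeled and unlabeled chains side by side. Matching Coomassie time courses support a ≈ 1.
5. Fit f to obtain each enzyme's apparent rate.

Setting f = 0.1 at thirty minutes requires k = ln(10)/30, or about 0.077 per minute. Therefore,

[E]needed ≈ [E]tested × 0.077/k_obs,

with k_obs in reciprocal minutes. Because this assumes proportionality to enzyme, confirm the predicted dose on ordinary chains before planning the purification.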